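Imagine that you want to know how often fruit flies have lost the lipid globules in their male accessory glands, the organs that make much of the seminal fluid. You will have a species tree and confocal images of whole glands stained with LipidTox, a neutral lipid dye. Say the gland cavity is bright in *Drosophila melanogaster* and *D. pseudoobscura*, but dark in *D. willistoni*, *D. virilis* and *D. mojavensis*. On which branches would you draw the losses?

Put your pencils down, because one of those losses would be fictitious. *D. willistoni* has the globules. They barely show in whole glands, yet they stain after puncturing. *D. virilis* and *D. mojavensis* stay largely dark even when opened, and your images cannot tell these two situations apart. The tree will inherit whatever mistake you feed it.

So recode all three as unknown and return to the bench. Stain a few punctured and whole glands of each, with *D. melanogaster* handled alongside. Use 20 minutes in 4% paraformaldehyde, then an hour in LipidTox at 1:50 in phosphate-buffered saline. Check by bright-field and differential interference contrast that the contents stayed in. Where they remain dark, give other opened glands an hour in LysoTracker Deep Red at 1:100, a second opinion that is not itself lipid-specific.

LipidTox signal after opening counts as presence. Code "not detectable" only when retained contents are dark with both dyes and the control works. Repeat anything else, and then map your losses from the corrected table.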